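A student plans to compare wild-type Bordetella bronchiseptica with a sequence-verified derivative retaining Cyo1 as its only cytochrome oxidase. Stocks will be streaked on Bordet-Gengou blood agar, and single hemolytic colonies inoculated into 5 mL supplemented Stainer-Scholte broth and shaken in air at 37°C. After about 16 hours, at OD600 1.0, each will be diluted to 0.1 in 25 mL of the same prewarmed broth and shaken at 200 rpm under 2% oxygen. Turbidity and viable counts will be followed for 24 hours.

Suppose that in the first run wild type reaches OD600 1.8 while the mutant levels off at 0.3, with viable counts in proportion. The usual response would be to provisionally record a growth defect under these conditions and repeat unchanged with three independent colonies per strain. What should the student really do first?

Turbidity measures scattered light, so smaller cells or clumping could lower it without an equivalent loss of growth. Viable counts fall in proportion, however, which argues against altered cell size or accumulated dead cells. Clumping or adhesion to the flask could depress both measurements, but it would have to conceal about five sixths of the culture, and nothing described suggests that.

A poor inoculum could also produce an early plateau. Yet both strains reached OD600 1.0 in about 16 hours in air and entered the same prewarmed medium at the same density, so neither general sickness nor transfer shock is persuasive. Bordetella can produce Bvg-negative variants with different growth properties, but choosing hemolytic colonies guards against starting with one. A secondary mutation in one colony, or inhibitory residue in one flask, remains possible, and fresh cultures from independent colonies test exactly those accidents.

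The cells experience dissolved oxygen, which can fall well below equilibrium with 2% gas as they respire. That would matter for a claim about the oxygen affinity of Cyo1. It does not undermine a comparison at the same volume and shaking speed, in which the supply supported wild type to 1.8. Likewise, complementation and a parallel growth curve in air would help assign the cause and establish that it is specific to low oxygen, but the provisional statement claims neither.

The difference is large, both measurements agree, and the main remaining uncertainty is that it comes from one run. With high confidence, the usual course is the right one. The student should provisionally record a growth defect under these conditions and repeat unchanged with three independent colonies per strain.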